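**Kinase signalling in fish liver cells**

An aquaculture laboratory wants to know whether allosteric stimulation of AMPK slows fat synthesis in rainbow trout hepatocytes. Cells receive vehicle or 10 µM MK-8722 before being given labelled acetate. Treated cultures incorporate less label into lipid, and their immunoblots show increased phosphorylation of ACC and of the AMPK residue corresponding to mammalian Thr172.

Such bands can arise in two ways. The drug binds AMPK directly, but at high concentrations it can also restrict respiration, raising AMP and stimulating the same kinase. Reduced fat synthesis may thus partly reflect an energy shortage.

To isolate binding, test approximately 0.1 to 10 µM under the assay conditions. Repeat the labelling at the lowest concentration producing strong ACC phosphorylation with Thr172 near its resting level, and regard increasing Thr172 as a caution. About 1 µM is a guide from limited mammalian evidence, so verify it in trout cells by measuring oxygen uptake.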